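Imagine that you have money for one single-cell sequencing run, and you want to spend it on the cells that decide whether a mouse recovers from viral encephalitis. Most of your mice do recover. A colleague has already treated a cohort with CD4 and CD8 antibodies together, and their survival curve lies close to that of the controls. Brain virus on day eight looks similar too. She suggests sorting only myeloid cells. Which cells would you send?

I would hold on to the money, because we haven't yet ruled out T cells. She measured the net result of losing both subsets. But these cells protect, cause injury and hold each other in check. Take away one subset, and what remains may be worse than having neither. Mice without both can actually survive significantly better than mice without just one.

So set up four groups side by side: isotype, anti-CD4, anti-CD8 and the pair. Expect to need about 25 each for a dramatic fall in survival, and about three times that for a moderate one. Use log-rank tests against control at 0.05/3, then corrected comparisons of the pair against each antibody alone.

And day eight? That can be too early. Keep the cells depleted, weigh every day, and assay the survivors' brains around week three. Slow recovery or lingering virus earns T cells a place in your sort, as does any survival change.

Now, this reversal is known from one immunodeficient model, and others behave differently. Look at your own four groups before you book the sequencer.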